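Dear student,

A biochemist who sees a nucleosome, a protein spool, rest for hours at the centre of a DNA fragment naturally assumes it has finished moving. Yet scarce ACF enzyme can push certain lopsided spools onward over days, probably because equilibration is slow. Abundant enzyme reveals this much sooner. A weakly driven process, inspected early, can seem not to happen at all. Now to your project.

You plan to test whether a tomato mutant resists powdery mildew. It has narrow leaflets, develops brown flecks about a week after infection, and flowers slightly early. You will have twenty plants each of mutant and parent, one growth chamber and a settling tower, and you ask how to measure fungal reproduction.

Those flecks are a slow response, and a measurement made before a slow response acts will record its absence. Flecking corresponds to the spool's onward journey, and spore dose perhaps to enzyme supply, though the mechanisms are unrelated. Mildew needs living tissue, so counting before any dies could make a resistant plant look ordinary.

In Arabidopsis, resistance associated with late necrosis can depend on inoculum density, and sparse colonies scored on day five can give a false negative. For tomato this is only a suspicion, so pilot 1, 20 and 100 conidia/mm² and note when flecks appear. Start from the Arabidopsis conditions: inoculate both genotypes at about 100 conidia/mm² and count conidiophores per mm² on day seven, or about three days after flecking begins. Keep a set at 1 conidium/mm² to compare early growth.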